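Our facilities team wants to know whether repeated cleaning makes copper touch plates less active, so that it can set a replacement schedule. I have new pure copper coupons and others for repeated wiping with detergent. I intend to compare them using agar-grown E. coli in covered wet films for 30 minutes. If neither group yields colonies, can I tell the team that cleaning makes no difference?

The usual test uses a light inoculum, which lets both groups hit the detection limit even if one has lost activity. Load more cells to make room for a difference. With wet E. coli films on metallic copper, going from about 10^5 to 10^9 cfu/mL doesn't detectably erode the 30-minute log reduction.

You may wonder why. Continued ion release and contact killing could explain it, though slight protection could also be lost in assay noise. You needn't settle that to proceed.

Prepare 2 × 10^8 cfu/mL, still from agar, since broth makes the cells harder to kill. Density findings vary by lab, so compare your normal and raised loads side by side on both new and wiped coupons. Use the same replicate cultures, matched inert controls and one exposure short enough for countable survivors throughout. Calculate R = log10(control count / copper count). If load moves R beyond replicate scatter, tie your conclusion to the load tested.

Then compare new and wiped copper at the raised density, timed identically because longer contact kills more, and base your advice on that difference in R.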